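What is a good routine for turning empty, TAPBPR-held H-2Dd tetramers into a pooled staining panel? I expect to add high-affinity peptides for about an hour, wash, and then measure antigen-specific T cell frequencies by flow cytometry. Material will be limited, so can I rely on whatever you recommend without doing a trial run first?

You can adopt overnight loading without a trial, because it lets TAPBPR wash off. An hour leaves it attached despite exhaustive washing, and raises the amount needed for half-maximal staining about 2.5-fold. However, that rests on one peptide, and timing for others isn't established, so your own preparations need two checks. After washing each separately, confirm by SDS-PAGE that the TAPBPR band has vanished. Then, since a clean gel doesn't exclude exchange, offer an aliquot another high-affinity peptide and confirm that it doesn't stain that peptide's T cells. Pool only what passes both.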